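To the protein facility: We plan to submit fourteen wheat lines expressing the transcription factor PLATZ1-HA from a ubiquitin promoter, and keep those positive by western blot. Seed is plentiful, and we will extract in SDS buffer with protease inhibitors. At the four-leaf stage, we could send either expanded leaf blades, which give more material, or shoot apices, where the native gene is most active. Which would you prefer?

Thanks for asking before you sow. Your decision about each line will rest on how much product is sitting in one place at one moment. Wherever disposal is brisk, little collects even when production is high.

Yeast chromatin offers an example. A chemical mark on newly delivered DNA-packaging proteins can fail to rise at a repair site, probably because it is stripped off so soon. Inhibiting the enzymes that remove it uncovers a brief increase.

Your promoter takes care of transcription, but it cannot protect the protein. Expanded wheat leaves can be rich in PLATZ1-HA transcript and still give no band, apparently through proteasomal degradation. We could end up telling you to throw away useful lines, and your buffer cannot restore what was lost before harvest.

Please send the apices, since this particular protein does accumulate there. Peel off the leaves, include the unelongated nodes, and harvest every line at the same stage. Add matching nontransgenic tissue, and save transgene-positive siblings for seed.

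If any line has transcript but blots blank, we will need living plants for leaf protoplasts. We would give these 50 µM MG132, a proteasome inhibitor, or DMSO alone, and extract at zero, two and four hours. A band confined to the MG132 samples would suggest turnover.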